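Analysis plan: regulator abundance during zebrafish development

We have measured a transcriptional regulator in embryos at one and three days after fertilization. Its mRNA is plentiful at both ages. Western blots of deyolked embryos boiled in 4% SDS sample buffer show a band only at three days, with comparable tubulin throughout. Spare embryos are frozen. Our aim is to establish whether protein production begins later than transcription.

Extraction will be tested before any delay is inferred, because SDS can leave a target underrecovered while tubulin looks normal. Matched embryo pools from both ages will be lysed in sample buffer with or without 300 mM NaCl, processed identically and blotted together at equal embryo equivalents. This comparison is necessary because evidence for salt comes from one protein in another system. If salt reproducibly reveals or strengthens a specific band, all samples will receive it. An early band will count as expression, whereas a persistently blank lane will be recorded as undetectable under these conditions.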